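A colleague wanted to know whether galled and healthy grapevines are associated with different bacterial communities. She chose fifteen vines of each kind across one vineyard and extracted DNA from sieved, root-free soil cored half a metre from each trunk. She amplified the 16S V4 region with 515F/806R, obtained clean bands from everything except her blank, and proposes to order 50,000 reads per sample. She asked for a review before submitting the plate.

A 16S library is a sample of whatever templates the primers can copy. Chloroplasts and mitochondria descend from bacteria, so their rRNA genes often qualify. When an extract is overwhelmingly plant DNA, as it would be from the inside of a gall, they can take almost all the reads.

For that material, one would sequence a pilot using chloroplast-discriminating V5–V7 primers and size selection. If host reads stayed high, host-matched oligos with 3′ C3 spacers would go into the first PCR to block the organelles responsible. Success differs among labs and has to be checked in each tissue.

Her DNA, however, came from root-free soil. The galls only determine which group a core belongs to. Plant debris and algae may contribute a few organelle reads, but there is no mass of vine tissue to crowd out the bacteria. Her V4 plan is appropriate, and she should proceed as follows.

1. Clean the products with beads, index them and pool them evenly. Sequence the blank too, since contaminants can be present without a visible band.
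2. Quality-filter the reads, infer sequence variants, remove chimeras and assign taxonomy.
3. Count and discard chloroplast and mitochondrial assignments as in any survey. This also confirms, at no extra cost, that they are a small share.
4. Plot rarefaction curves and choose a common depth. Her 50,000 reads are a reasonable start, although soil is diverse and the curves should decide whether more are needed.
5. Calculate weighted UniFrac distances and test vine condition with PERMANOVA, accounting for position in the vineyard and checking whether the groups differ in dispersion.

She should keep the same region and protocol for all thirty samples and report any difference as an association with galling. The plate can go ahead with the primers she has used.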